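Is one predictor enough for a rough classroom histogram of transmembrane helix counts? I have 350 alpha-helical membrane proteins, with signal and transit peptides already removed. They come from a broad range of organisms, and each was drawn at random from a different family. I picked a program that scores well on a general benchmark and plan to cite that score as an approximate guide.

Yes, go ahead. General scores can mislead when a dataset is dominated by one family, because similar sequences repeat the same prediction error. You took one protein per family, so that repetition is absent and your sample resembles a nonredundant benchmark. Run the program, plot the counts and label them as predicted. Give the software version and cite its per-protein benchmark accuracy as approximate. Performance does vary between labs, so glance at a few proteins with known structures to check your setup. This histogram does not need a family-specific comparison or consensus.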